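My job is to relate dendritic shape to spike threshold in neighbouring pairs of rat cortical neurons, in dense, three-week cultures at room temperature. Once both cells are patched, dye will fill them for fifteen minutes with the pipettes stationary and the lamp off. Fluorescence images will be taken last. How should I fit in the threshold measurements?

Light damage comes to mind first, but illumination follows all the electrical work.

I will, though, be pressing on cells before asking about their resting state, and a response to force can linger. Sealing sends a calcium wave through these cultures, lowering responding neighbours' thresholds for minutes while input resistance stays put. To bias my values, it would have to be recent.

The dye fill already puts fifteen minutes between the last seal and anything that follows. That exceeds the five to ten minutes these cultures need, and neither pipette moves meanwhile. I'll run ordinary current steps on each cell as soon as filling ends, with no added delay, and then take the images.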